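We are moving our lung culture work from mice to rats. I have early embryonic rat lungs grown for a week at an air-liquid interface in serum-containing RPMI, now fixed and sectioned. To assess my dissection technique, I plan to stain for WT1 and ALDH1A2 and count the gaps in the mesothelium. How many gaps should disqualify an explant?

Don't set a cutoff yet. In comparable mouse cultures, WT1, ALDH1A2 and KDR lose their normal patterns even in controls, while EMCN, ACTA2, TAGLN and POSTN hold up. Gaps therefore need not reflect your dissection. That evidence is thin, and rats need their own check.

Stain carefully handled, week-old control explants together with freshly fixed embryonic rat lung. If only the fresh tissue has a dependable outline, report mesothelium as not assessable on every surface and reject nothing for gaps. Judge quality with whichever other markers prove reproducible in your controls.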